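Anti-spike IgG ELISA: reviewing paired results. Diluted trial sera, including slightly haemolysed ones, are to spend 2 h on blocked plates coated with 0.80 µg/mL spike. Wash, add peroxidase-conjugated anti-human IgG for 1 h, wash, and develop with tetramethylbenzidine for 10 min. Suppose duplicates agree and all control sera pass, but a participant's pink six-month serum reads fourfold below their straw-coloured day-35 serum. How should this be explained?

The pink colour suggests haemolysis in the six-month serum, so the question is whether red-cell contents could cause a fourfold fall. Agreeing duplicates and passing controls do not settle this, since neither tests interference specific to one sample.

Haemoglobin absorbs visible light and has peroxidase-like activity that can oxidise tetramethylbenzidine. Here, however, the serum is diluted, the plate is blocked, and two wash stages separate the sample from the substrate. Very little haemoglobin should remain at development, and any residue would tend to raise the signal, which is the wrong direction to explain this result.

Haemolysis could instead lower the reading by diluting the serum, degrading antibody or hindering binding. To account for the result, these effects would have to remove about three quarters of the measurable IgG. Serum turns pink at roughly 0.5 to 1 g/L haemoglobin, corresponding to lysis of less than 1% of the red cells. Dilution is therefore negligible, and substantial loss of a protein as robust as IgG is implausible.

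Timing offers a much better explanation. Day 35 is near the peak response for a typical vaccine course. Short-lived antibody-secreting cells then disappear, and circulating IgG clears with a half-life of about three weeks, partly offset by longer-lived plasma cells. A severalfold decline over the next five months is expected.

The fourfold drop is best explained as ordinary antibody waning, with the haemolysis incidental. Provided both readings lie within the assay's quantifiable range, the result should be reported as measured, with the sample's appearance noted.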